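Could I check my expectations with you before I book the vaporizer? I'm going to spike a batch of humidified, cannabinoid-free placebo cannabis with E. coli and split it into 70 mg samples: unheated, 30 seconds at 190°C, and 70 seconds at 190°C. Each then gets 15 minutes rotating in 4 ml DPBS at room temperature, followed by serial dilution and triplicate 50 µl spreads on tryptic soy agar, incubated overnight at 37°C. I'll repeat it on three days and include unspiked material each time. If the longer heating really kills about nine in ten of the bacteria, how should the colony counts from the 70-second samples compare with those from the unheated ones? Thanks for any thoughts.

The 70-second samples should give about one tenth as many colonies as the unheated ones at the same dilution, which is a one-log reduction. If an unheated plate has 200 colonies, I'd expect about 20 on its heated counterpart.

That follows because every sample starts with the same mass from the same spiked batch and goes through the same recovery. Each 50 µl spread is one eightieth of the 4 ml extract, so colonies multiplied by 80 and by the dilution factor give the recovered CFU per sample. Some cells will stay on the plant material, but a similar proportional loss cancels in the ratio. Fifteen minutes in DPBS allows essentially no growth, and nonselective tryptic soy agar gives injured survivors a reasonable chance to recover.

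I did wonder about the material's own microbes, since they can grow on that agar too, and heat-resistant spores could prop up the heated counts. They would need to be an appreciable fraction of the surviving E. coli to matter, though. A generous spike should dwarf them, and your unspiked samples already measure that background.

Triplicate plates over three days should resolve a tenfold drop comfortably. Calculate the log reduction for each day, using whichever dilutions give roughly 30 to 300 colonies, and expect the three values to cluster around 1. I'd go ahead and book it.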